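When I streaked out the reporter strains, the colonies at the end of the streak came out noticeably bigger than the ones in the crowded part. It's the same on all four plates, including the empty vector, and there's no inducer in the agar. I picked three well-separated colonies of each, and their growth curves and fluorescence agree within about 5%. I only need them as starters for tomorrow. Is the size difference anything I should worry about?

No, that is what a normal streak looks like. Colonies in the crowded part compete for nutrients and stop growing early, while the isolated ones at the end have more agar to draw on and keep expanding. The empty vector shows the same pattern, so it has nothing to do with your reporters, and agreement within about 5% says the colonies you picked are behaving alike.

Go ahead and set up tomorrow's starters:

- Grow each of the three picks overnight in 2 to 5 mL of medium with the usual antibiotic and no inducer, keeping them separate as your replicates.
- In the morning, dilute about 1:100 into fresh medium and let them reach the same OD before inducing or measuring.

There is no need to restreak.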